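Does leaving a sample alone keep it as it was?

Respiratory syncytial virus carries a surface protein that spontaneously and irreversibly changes shape. After a few days in a refrigerator, particles kept for an antibody assay can have little of the original shape left, although the protein is still detectable.

Concentrated, oxygen-bound haemoglobin can stop binding a real partner after overnight dialysis in plain, cold buffer. It probably generates reactive oxygen that damages its own surface. A reducing agent, present from the outset, preserves binding.

Both samples change during an interval that the protocol treats as uneventful.

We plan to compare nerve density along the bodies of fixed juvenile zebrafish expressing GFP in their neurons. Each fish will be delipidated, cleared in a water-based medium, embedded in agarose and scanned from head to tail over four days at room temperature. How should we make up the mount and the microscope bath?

Here too, some material waits a long time to be measured. Whatever is unstable declines meanwhile, so late readings understate it.

| Sample | Interval | False conclusion |
|---|---|---|
| Virus | Refrigeration | The original shape was rare. |
| Haemoglobin | Dialysis | The partner does not bind. |
| Fish | Scanning | The tail has few nerves. |

The cases share a pattern, but need not share any chemistry. GFP also bleaches under light, and it fades despite fixation. Antioxidants such as glutathione reportedly cannot replace the additive that helps it.

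That additive is EDTP (Quadrol, not EDTA), which brightens GFP in cleared slices about 1.4-fold and slows fading by an unknown mechanism. Its benefit in whole fish needs checking. Scan spare fish with and without it at matched pH, comparing body dimensions and the fraction of signal retained after equilibration. If the pilot is satisfactory, put 1% (w/w) EDTP in the index-matching solution, the 2% agarose and the bath. Measure the refractive index, keep exposure low, and reimage the head after finishing the tail.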